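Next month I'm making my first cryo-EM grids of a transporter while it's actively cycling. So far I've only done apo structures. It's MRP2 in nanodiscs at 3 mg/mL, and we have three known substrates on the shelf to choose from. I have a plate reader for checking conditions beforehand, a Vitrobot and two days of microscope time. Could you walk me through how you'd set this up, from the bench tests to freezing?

I'd pick the substrate giving the clearest ATPase response, usually stimulation, at a comfortably soluble concentration, then freeze during steady turnover, before ATP runs low.

1. Titrate all three at 37 °C with 5 mM MgATP in an NADH-coupled assay. Include no-substrate and empty-disc controls, keeping DMSO at or below 1%. Don't discard a substrate just because it lowers the rate. Nanodiscs can raise basal activity, so the loaded transporter may cycle more slowly than the empty one. This may not apply to MRP2, so check that any decrease levels off well above a vanadate control.
2. Choose a concentration where the response plateaus, below any further drop at high doses and in severalfold excess over the transporter on the grid, roughly 10 to 15 µM.
3. Measure a phosphate time course at grid concentration, without regeneration. At one ATP per second, you would consume nearly 1 mM per minute. Aim for under 20% consumption.
4. Prewarm protein with substrate for five minutes, add 10 mM neutralised ATP with 12 mM magnesium chloride, and freeze after about 30 seconds, adjusted to your measured rate. Mix each grid's sample separately. If depletion is too fast, add creatine phosphate and creatine kinase, accepting extra background.
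5. Use your apo grid settings, or start with 3 µL, 100% humidity and a 3 to 4 second blot. Minimise waiting in a cold chamber, since cooling shifts the populations.
6. Freeze about eight turnover grids, plus substrate-only and ATP-vanadate backups.

Screen beforehand if possible, then spend both days on one turnover condition, because rare states need many particles.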